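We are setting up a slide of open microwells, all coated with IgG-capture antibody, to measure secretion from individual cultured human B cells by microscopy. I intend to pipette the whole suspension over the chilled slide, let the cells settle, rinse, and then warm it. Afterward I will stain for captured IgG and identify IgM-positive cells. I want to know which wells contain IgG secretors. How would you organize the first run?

Capture antibody binds IgG whichever cell released it, and your wells share liquid during loading. In nanovials, IgM-positive cultured human B cells acquire false IgG signal despite ice, and soluble anti-IgG reduces it. For your slide, treat that remedy as something to try. Split one batch, add soluble anti-IgG to half before loading (25 µg/mL in the cell suspension works for nanovials), and load the halves separately. Rinse both before warming so the blocker cannot compete for real secretion. Adopt blocking if wells with IgM-positive cells get dimmer while the bright wells stay bright.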